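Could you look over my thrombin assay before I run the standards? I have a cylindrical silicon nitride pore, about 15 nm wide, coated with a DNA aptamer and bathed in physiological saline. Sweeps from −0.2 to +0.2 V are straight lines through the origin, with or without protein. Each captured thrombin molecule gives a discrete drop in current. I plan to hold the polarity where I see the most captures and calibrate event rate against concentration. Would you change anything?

Your plan is sound. Polarity needs special care when a rectifying pore senses an aptamer layer swelling or shrinking, because changes in charge density and ion permeability can cancel on the high-current branch. Your sweeps are linear, so there is no such branch, and your discrete drops come from protein obstructing the pore.

Keep the polarity that captures best. Use the same voltage and detection threshold throughout, record a blank, and plot events per second of open-pore time against concentration. Include a scrambled-DNA pore as the usual specificity control.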